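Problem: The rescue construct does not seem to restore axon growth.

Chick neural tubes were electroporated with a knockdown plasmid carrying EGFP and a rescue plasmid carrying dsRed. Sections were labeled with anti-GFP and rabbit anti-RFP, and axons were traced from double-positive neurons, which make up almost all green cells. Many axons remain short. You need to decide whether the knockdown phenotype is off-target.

**Possible cause:** Some traced neurons may lack the rescue plasmid. Rabbit anti-RFP can sometimes label EGFP, so knockdown-only neurons pass as double-positive and dilute a real rescue. Finding red-only neighbors does not exclude this.

**Check:** Process embryos given only the EGFP plasmid with both antibodies. Red staining that disappears without anti-RFP implicates that reagent. Test before discarding it, because the precedent is a single antibody in cultured cells.

**Fix:** Reselect neurons in spare sections using a validated antibody or native dsRed, which may miss weak expressers. Then remeasure the axons.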